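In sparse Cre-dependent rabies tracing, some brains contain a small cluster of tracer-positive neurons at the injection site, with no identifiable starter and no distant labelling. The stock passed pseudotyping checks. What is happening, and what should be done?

The likeliest explanation is direct infection through leaky TVA expression. Cre-dependent AAVs, even split-ATG designs, can express slightly without Cre, and a trace of TVA admits EnvA rabies even when there is too little tag to see or G to support distant spread. Pseudotyping checks don't test for this.

The causes to consider, in order, are these:

1. TVA is leaking in Cre-negative cells. Titrate the TVA helper down, trying 1:5, 1:20 and 1:100, while keeping G high if it is supplied separately. If background persists, use the lower-affinity TVA66T or a new helper preparation, since recombination during production contributes to leak.
2. Real starters are present but dim, with too little G for distant spread. Immunostain for the helper tag in every section through the site. If starters appear, allow about three weeks for helper expression and consider more G or the optimised oG.
3. A starter died or was in a lost section. This is less likely, because a working starter should usually leave some distant inputs, and CVS-N2c generally takes about a month to cause visible damage, though other strains can be toxic sooner. Look for debris and gaps in the series, and shorten survival to about seven days if cells look unhealthy.

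Staining existing sections is the quickest check, but the decisive one is to inject several Cre-negative littermates with the same lots, doses, coordinates and survival time, since labelling accumulates. Similar clusters there establish Cre-independent infection. If they are blank, look harder for dim or lost starters. Where sparseness comes from a diluted Cre virus, omit that virus instead. A rabies-only injection is worth adding if the stock was checked only in culture.

Exclude the starterless brains from connectivity analysis, but report their counts. The same background probably contaminates the successful brains, where it can rival a single starter's local inputs. Confirm that controls lack distant labelling, then subtract their mean from local counts only, reporting raw, control and corrected values. Check that conclusions survive subtracting the highest control count, though that is not a strict ceiling. Keep brains with starters whose local counts don't exceed it, reporting their local labelling as indistinguishable from background. Comparisons among distant regions are little affected. When retuning, get sparseness by limiting Cre and reduce TVA too, since abundant TVA helper with very few true starters gives the worst ratio of background to signal.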